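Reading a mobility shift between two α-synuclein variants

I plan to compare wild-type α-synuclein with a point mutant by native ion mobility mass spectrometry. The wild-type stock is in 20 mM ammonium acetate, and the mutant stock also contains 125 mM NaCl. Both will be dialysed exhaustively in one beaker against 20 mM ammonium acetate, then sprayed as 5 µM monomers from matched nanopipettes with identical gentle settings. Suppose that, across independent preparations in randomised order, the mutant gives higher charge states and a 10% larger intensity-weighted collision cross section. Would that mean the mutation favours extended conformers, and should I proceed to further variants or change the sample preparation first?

The evident weakness is that genotype is confounded with storage history, since only the mutant has been kept in sodium chloride. Independent preparations and randomised order would faithfully reproduce that confound. For it to explain the result, however, either the salt or some structural memory of it must survive dialysis.

Residual salt is a poor candidate. Exhaustive dialysis in one beaker brings both proteins to the same small-ion composition, so any trace sodium reaches the wild type too. Sodium and chloride bind α-synuclein weakly and exchange rapidly. Appreciable carryover would also tend to announce itself as adducts and broadened peaks in the spectra already being collected.

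Structural memory deserves a harder look. Salt screens the interactions between the acidic tail and the rest of the chain, and could open the ensemble. But a disordered monomer rearranges in a tiny fraction of a second, against hours of dialysis. Lasting memory would require something like aggregation or covalent damage. The comparison concerns mass-selected monomers, most relevant covalent changes would shift their mass, and gentle settings make it unlikely that oligomer breakup supplies enough ions to move the whole distribution. Matched emitters, equal concentrations and randomisation likewise leave little room for a systematic spray difference.

What remains is the meaning of the measurement. Highly charged ions expand through Coulomb repulsion, so higher charge and a larger intensity-weighted cross section are largely one observation. A substitution could slightly alter charging directly, but charging of a disordered chain depends strongly on its conformation as it leaves the droplet. A reproducible 10% shift is therefore reasonable evidence of a redistribution towards extended forms, although it does not measure a 10% expansion in solution.

Proceed to further variants with the sample preparation unchanged. I am confident that the original salt difference does not explain the shift, and reasonably confident that the mutation favours extended conformers as sampled by native electrospray. Report the result in those terms.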